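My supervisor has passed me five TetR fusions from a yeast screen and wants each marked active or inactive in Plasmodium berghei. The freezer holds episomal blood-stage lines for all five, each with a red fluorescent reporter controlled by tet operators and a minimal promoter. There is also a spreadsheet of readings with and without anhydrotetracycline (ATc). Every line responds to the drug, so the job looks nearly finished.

What would an inactive candidate look like here? It would still contain TetR, which can turn on such a reporter unaided in P. berghei, and ATc would still release it. It could look exactly like these five. Success in yeast, or even another parasite, only earns a place on my shortlist.

So my real job is a comparison with bare TetR. I cannot borrow a baseline, since it is known from just one reporter design. Nor can I trust episomes, with their uneven copy numbers.

I will integrate all six constructs singly at one site, keeping promoters and reporter constant, and check for similar protein levels. Wild type will give me autofluorescence, an operator-free fusion will test operator dependence, and a constitutive line will set the scale. I will measure DNA-gated schizonts with and without drug.

My score, from untreated means, is (fusion − wild type) / (TetR-only − wild type), or simply fusion minus TetR-only if the denominator nearly vanishes. Candidates significantly above TetR-only across independent experiments get "active", and comparable ones get "no detectable contribution". I will list repression separately.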